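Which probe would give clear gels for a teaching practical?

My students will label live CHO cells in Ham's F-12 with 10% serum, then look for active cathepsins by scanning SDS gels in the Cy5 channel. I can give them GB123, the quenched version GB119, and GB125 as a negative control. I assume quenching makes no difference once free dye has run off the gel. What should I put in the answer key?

Quenching does matter, because non-quenched probes also light up serum albumin, even without a warhead, and electrophoresis in SDS does not strip that signal away. Your key should show a strong band at about 66 kDa for GB123 and for the negative control GB125, and a faint one for GB119. The cleaner GB119 lane may lack cathepsin B, however.

Add JPM-OEt-pretreated samples, and have students call a band cathepsin only when inhibitor suppresses it and GB125 fails to label it. Rehearse the practical once, since low albumin carryover can weaken the upper band.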